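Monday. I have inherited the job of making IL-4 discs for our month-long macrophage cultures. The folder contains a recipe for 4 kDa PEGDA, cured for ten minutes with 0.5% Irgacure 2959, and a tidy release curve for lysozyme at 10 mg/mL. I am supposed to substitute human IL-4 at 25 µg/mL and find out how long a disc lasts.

Simply swapping proteins in the precursor could leave me with only a percent or two detectably released. Radicals probably spoil a limited mass of protein, which concentrated lysozyme would hide and dilute IL-4 cannot spare.

I will therefore cure empty discs, including 5% 3-sulfopropyl acrylate potassium salt to retain the positively charged IL-4 for weeks. After five days of washing, then sterilising and rinsing, each gets 24 hours at 37 °C in five volumes of 2 µg/mL IL-4. I will measure uptake from the leftover solution and follow release by ELISA.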